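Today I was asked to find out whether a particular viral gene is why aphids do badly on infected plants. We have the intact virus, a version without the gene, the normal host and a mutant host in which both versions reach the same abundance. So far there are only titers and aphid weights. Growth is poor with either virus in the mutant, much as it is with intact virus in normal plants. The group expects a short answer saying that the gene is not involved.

I can see the appeal, but I have three sets of small aphids and no idea whether they are small for the same reason. Some could be avoiding food while others eat something harmful. The host mutation itself could flip that. Similar weights therefore vouch for neither the mutant nor the gene's irrelevance.

First I need all six combinations of host and inoculum, mocks included, with titers confirmed. My benchmark is intact virus in the normal plant.

I'll start at least 24 nymphs per combination at one day old, weighing them then and five days later to get (ln final weight − ln initial weight)/days. Then everyone goes onto healthy wild-type plants for another interval. Recovery means regaining the growth rate of transferred mocks from the same genotype.

Alongside that, I'll wire about 15 fresh adults per combination for 12-hour electrical penetration graphs. I want phloem ingestion time against the corresponding mock, in total and for each six hours, so I don't miss a late change.

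Those two assays carry the argument. Eating less and then recovering is deterrence. Eating as much or more and failing to recover points to toxicity. I won't label other patterns, or trust recovery alone. If there is a candidate deterrent, I'll measure it and see whether plants that cannot synthesize it lose their resistance.

Then I ask what matches my benchmark. If the deletion virus does at restored titer, the gene isn't a necessary trigger, though it may help build up virus. If intact virus does something different only in the mutant, that is a latent activity of the gene and no explanation of normal infection.

Finally, I'll check plants expressing single viral proteins and pairs, including any overlapping product the deletion shortens, since proteins can mask each other. Precedent is thin and strain-dependent, so my own assays must decide. They won't name a toxin or tell me about transmission.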